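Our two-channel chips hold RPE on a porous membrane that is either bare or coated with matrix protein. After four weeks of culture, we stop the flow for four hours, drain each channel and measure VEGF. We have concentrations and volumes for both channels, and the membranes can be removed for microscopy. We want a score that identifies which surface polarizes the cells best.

Recovered VEGF equals secretion minus retention and clearance. The channel ratio is therefore (basal secretion − basal losses) ÷ (apical secretion − apical losses). Coatings may increase basal losses, while four hours may miss slow apical clearance. Neither mechanism is confirmed, but polarized cells can read flat or reversed, favoring bare membranes.

A membrane protein avoids these recovery terms. Stain cross-sections for BEST1 and calculate (basolateral fluorescence/signal area) ÷ (apical fluorescence/signal area). Values above one indicate correct polarity. Rank surfaces by the mean across donors, treating VEGF only as corroboration.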